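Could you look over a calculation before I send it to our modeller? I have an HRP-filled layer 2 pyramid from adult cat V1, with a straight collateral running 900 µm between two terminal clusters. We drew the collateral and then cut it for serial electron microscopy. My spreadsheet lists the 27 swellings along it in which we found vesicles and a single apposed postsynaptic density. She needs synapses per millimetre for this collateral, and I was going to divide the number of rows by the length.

Your calculation is right, and it gives 27 ÷ 0.9 = 30 synapses per millimetre.

With a collateral like this, I first ask how a swelling got onto the list. When people count beads between clusters by light microscopy alone, only about half are synaptic, because many contain mitochondria and no vesicles. Such counts need multiplying by roughly 0.55. Your rows, however, each have vesicles and a postsynaptic density, so the nonsynaptic beads are already gone. Scaling down would discard synapses you have actually seen.

I would proceed as follows. Count one synapse for each row, and divide by the 0.9 mm you examined. Tell the modeller that the contacts were identified in serial electron micrographs, so that she does not reduce the figure herself. Say whether the length has been adjusted for tissue shrinkage, since she may be working in living dimensions. Finally, describe the density as belonging to this one collateral, because a single stretch cannot show how much others vary. Then go ahead and send it.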